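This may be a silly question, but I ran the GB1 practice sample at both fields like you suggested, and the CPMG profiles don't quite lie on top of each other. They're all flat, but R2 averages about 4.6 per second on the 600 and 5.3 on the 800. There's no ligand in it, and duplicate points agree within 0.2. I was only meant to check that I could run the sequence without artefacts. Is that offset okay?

Yes, that offset is expected, and your test has worked. Nitrogen R2 rises with field because relaxation from chemical shift anisotropy scales with the square of the field, while the larger dipolar contribution changes little. For backbone amides, an increase of roughly 10 to 15% between 600 and 800 MHz is normal, so going from 4.6 to 5.3 per second is about right. Both values are also sensible for a protein as small as GB1.

What matters for your check is the shape and reproducibility of each profile:

- The profiles are flat, as they should be for GB1 without ligand. Problems with heating, pulse calibration or off-resonance effects tend to produce slopes, bumps or spikes as the CPMG frequency changes.
- The duplicates agree within 0.2 per second, so a real dispersion of a couple of units per second would stand out clearly.
- You get the same behaviour on both instruments, so you have a working setup at each field.

You don't need to repeat anything or scale the curves to make them overlap. When you fit real data from two fields, give each residue its own baseline R2 at each field, while sharing the exchange rate, populations and each residue's shift difference in ppm between fields. Most dispersion software does this by default. Expect a larger absolute offset with a bigger protein, and often larger dispersions at 800 MHz too, because the same shift difference corresponds to more hertz.

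Save both parameter sets as your starting templates, and note the pulse lengths, power levels, temperature and relaxation period. For the real sample, recalibrate the pulses and choose a relaxation period that leaves about half the reference intensity, often 20 to 40 ms, within the probe's power limits. Keep the GB1 data handy as well, because if a later profile looks odd, rerunning this sample is a quick way to tell whether the spectrometer is responsible.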